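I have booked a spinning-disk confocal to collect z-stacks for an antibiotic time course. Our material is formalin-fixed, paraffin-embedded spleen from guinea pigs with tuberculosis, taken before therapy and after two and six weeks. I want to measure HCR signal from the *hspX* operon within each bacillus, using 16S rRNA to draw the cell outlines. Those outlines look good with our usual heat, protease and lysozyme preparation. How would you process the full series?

Change the preparation before cutting the series. Ribosomal RNA is so plentiful that a little probe entering a cell can outline it. A single operon's mRNA needs better access, and your treatments do not target the capsule or the anchored mycolic acids. Expressing cells could therefore look silent. Extra lysozyme is unlikely to fix this, because its substrate lies beneath those layers.

Your priority is to obtain two mycolate esterases, *M. smegmatis* trehalose dimycolate (TDM) hydrolase and mycobacteriophage lysin B. Express them in *E. coli*, nickel-purify, dialyze and store at −80°C.

Then work inward on rehydrated 5 µm sections. Keep them humidified, at 37°C unless noted, with 200 U SUPERase·In in each 100 µL treatment.

1. Give the capsule 1 hour in 1 µg/mL amylase and 1:1000 pullulanase (20 mM sodium acetate, pH 5).
2. Switch to 1% SDS in PBS for 15 minutes at room temperature.
3. Use 10 µg/mL proteinase K (10 mM Tris, pH 7) for 10 minutes.
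4. Follow with 30 U achromopeptidase (10 mM Tris, pH 8.5) for 40 minutes.
5. Expose to 0.2 M HCl for 2.5 minutes.
6. Cleave mycolates for 2 hours with 1 mg/mL TDM hydrolase and 1.5 mg/mL lysin B (50 mM Tris, pH 8, 100 mM NaCl, 25 mM MgCl₂).
7. Allow 1 hour in 10 mg/mL lysozyme (Tris-EDTA, pH 7).
8. Now heat in Tris-EDTA at 95°C for 15 minutes. Add water every 5 minutes to reach 45°C over 20 minutes.
9. Soak for 10 minutes in room-temperature water, then wash twice for 2 minutes in PBS with 0.1% Tween-20.
10. Skip postfixation and prehybridize for 10 minutes in hybridization buffer with 0.1 mg/mL salmon sperm DNA.

This has not worked equally well in every lab, and the size of the mRNA gain is unknown. Try it beside your current preparation on pretherapy spleen, judging by an mRNA you know is expressed there.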